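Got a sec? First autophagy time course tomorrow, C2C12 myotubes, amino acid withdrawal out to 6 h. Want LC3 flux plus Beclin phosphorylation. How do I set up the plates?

Use 6-well plates, one per time point (0.5, 2, 4 and 6 h), each with four wells: fed and starved, with and without 100 nM bafilomycin. Add bafilomycin or DMSO for only the final 2 h (throughout for 0.5 h), so the longer points are comparable.

Wash twice, gently, then add amino acid-free DMEM with dialyzed horse serum, adding amino acids back for fed controls. EBSS works too, but also removes serum.

Lyse each plate on ice in 150 µl RIPA per well with protease and phosphatase inhibitors. One lysate covers both readouts. Flux is LC3-II with bafilomycin minus without. Read phospho-Beclin against total in the DMSO wells, expecting changes early. Bafilomycin itself can raise Beclin S90 phosphorylation in some cells, so if that's your site, compare the two fed wells to see whether it does in myotubes.

Label tubes tonight, and repeat on three independent differentiations.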